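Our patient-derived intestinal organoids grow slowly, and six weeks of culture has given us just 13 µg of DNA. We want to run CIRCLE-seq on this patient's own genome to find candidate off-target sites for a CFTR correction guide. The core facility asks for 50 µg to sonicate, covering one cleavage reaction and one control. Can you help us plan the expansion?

You might avoid expanding at all. The core's figure reflects recovery after sonication, whereas enzymatic fragmentation can produce far more circles from the same mass. Ask them to fragment 4 µg enzymatically, without EDTA, to a mean of 300 bp and carry it through to purified circles. If that provides at least 250 ng, a second batch should cover your control. The advantage is unproven in organoids, which makes this check essential. If the yield is lower, calculate the input needed for 500 ng and grow only enough to fill any gap.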